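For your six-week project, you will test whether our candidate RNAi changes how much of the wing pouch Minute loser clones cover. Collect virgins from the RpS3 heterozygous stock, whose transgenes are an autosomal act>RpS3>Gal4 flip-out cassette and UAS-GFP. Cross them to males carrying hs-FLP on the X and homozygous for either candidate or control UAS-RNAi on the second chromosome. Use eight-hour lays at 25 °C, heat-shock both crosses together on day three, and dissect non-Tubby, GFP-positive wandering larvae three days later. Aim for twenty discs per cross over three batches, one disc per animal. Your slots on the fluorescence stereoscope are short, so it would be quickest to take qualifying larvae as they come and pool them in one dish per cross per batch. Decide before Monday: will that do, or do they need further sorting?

Further sorting is worthwhile only if qualifying larvae differ in some way that could distort clone coverage. Sex is the obvious candidate, since male and female discs differ in size and growth, and an X-linked transgene can be expressed differently in the two. Here, however, hs-FLP comes only from the fathers, whose X goes to their daughters. The mothers supply no FLP, so sons cannot excise the cassette and switch on Gal4. GFP-positive larvae should therefore already be female, and sexing them would add nothing.

Genotype is the next concern. With the RpS3 mutation kept over a Tubby balancer, as the selection implies, non-Tubby larvae carry the Minute chromosome. GFP shows that they inherited both the cassette and the reporter. The fathers are homozygous for their RNAi, so every larva receives the intended construct.

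Age could matter, because Minute larvae develop slowly and coverage changes as clones compete. But the lays are short, the crosses are heat-shocked together, the interval to dissection is fixed, and wandering supplies a common stage. Selecting on GFP could also exclude animals whose wing clones had been eliminated, if it depended on seeing fluorescence in the disc. Heat shock induces flip-out throughout the body, though, so an animal with an empty pouch should still qualify through its other tissues.

Pooling itself loses nothing needed for the comparison. Each dish holds one cross from one batch, so batch remains identifiable in the analysis, and one disc per animal avoids counting the same larva twice.

The quick method will do, with high confidence. Take non-Tubby, GFP-positive wandering larvae as they come and pool them in one dish per cross per batch, without further sorting.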